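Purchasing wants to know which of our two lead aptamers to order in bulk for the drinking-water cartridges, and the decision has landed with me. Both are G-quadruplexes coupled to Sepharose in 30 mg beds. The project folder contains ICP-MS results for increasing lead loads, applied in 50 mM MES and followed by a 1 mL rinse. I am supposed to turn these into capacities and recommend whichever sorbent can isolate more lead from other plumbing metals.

I cannot rank the aptamers from these curves. In MES alone, DNA sorbents tend to collect divalent metals regardless of sequence. Each apparent capacity therefore includes lead on the backbone and support, and I could end up buying the sorbent with the larger background. I need new curves with that binding suppressed.

1. I will make 5 mM MgCl₂, using 1.02 g/L of the hexahydrate, at pH 6.0. This change matters most. I will leave out the MES, because additions can spoil selectivity even with magnesium present.
2. I will pack a matching poly-T bed and condition all three with 5 mL of medium. Conditioning, sample and wash solutions will stay at 4 °C.
3. Each bed will receive 1 mL of medium containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. The standards are acidic, so I must check the pH after spiking.
4. I will wash with 5 mL of medium, since the old 1 mL rinse distinguishes aptamer from control less well.
5. I will elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, stopping the flow for seven minutes each time because release is slow.
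6. For each metal in the flow-through, wash and eluate, I will calculate percentage recovery as 100 × concentration × fraction volume / mass loaded. I want around 80% of the lead and under 15% of each competitor in the aptamer eluates, with only about a tenth of the lead in the control eluate. A high control calls for more washing or another look at the medium.
7. Only then will I raise the lead load until recovery drops, reconditioning between runs. I expect usable capacities of a few hundred nanograms.

Those capacities will decide the order. My recommendation must also say that copper from the pipes will accompany lead, because this procedure does not remove it.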